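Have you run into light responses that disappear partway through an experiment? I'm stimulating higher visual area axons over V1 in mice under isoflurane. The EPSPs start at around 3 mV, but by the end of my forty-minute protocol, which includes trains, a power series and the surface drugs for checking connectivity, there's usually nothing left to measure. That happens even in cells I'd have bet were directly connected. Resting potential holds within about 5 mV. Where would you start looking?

I'd start with overstimulation, since trains and high powers can desensitise the opsin and depress release. Plot EPSP amplitude against time in your existing cells, marking each block, to see where it drops.

1. If it falls after trains or bright pulses, use single 1 to 2 ms flashes every 10 to 15 seconds at the lowest reliable power. Recovery after a few dark minutes supports this cause.
2. If it vanishes with TTX, the input may be relayed or the light too weak to drive release without spikes. In vivo, direct EPSPs can survive 1 mM surface TTX alone, so test before and after with 2 ms pulses at about 20 mW in a 400 µm spot. Your pathway may differ: if likely direct responses still fail, check illumination and expression, then try 5 to 10 ms pulses or add 4-AP, allowing time for penetration. Glutamate blockers must come last.
3. If it drifts down as series resistance rises, suspect access, which a stable resting potential doesn't guarantee. Monitor every sweep and reject changes above about 25%.
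4. If spontaneous activity fades before any drugs, anaesthesia may be deepening. Hold isoflurane around 1 to 1.2%, provided the pinch reflex stays absent, and check temperature.

Next time, run one cell for forty minutes with only sparse test pulses. If the response holds, your protocol is responsible, so go straight from a five minute baseline to drugs and collect trains in separate cells. Make the drug cell the animal's last, because TTX washes out poorly.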